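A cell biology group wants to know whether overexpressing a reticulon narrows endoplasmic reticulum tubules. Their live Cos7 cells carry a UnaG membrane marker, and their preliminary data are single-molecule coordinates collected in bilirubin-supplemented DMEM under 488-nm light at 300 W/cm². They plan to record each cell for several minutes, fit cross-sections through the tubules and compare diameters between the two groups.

Begin with one molecule. It emits until its bilirubin is photo-oxidized, then waits for a replacement. At intensity I in W/cm², the off-rate per second is about 0.10I in air and 0.02I with oxygen scavenging. Mean on-times at 300 W/cm² are therefore about 33 and 170 ms.

Photons per event equal emission rate multiplied by on-time. Both rates scale with I, so extra power cannot rescue short events, but removing oxygen can. Localization error σ falls roughly as the inverse square root of photon count, and measured profile variance is approximately true variance plus σ². Aerated medium thus broadens tubules and obscures narrowing. Prolonged illumination also freezes unprotected cells.

Accordingly, image both groups in phenol-red-free, high-glucose DMEM containing 75 mM HEPES (pH 8) and 2% w/v glucose, freshly supplemented with 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.3 µM bilirubin. Blinking persists, and cells can survive for hours after up to 15 minutes of illumination. Survival does not prove normal physiology, so check movement against unilluminated cells, and allow for σ and motion blur when fitting diameters.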